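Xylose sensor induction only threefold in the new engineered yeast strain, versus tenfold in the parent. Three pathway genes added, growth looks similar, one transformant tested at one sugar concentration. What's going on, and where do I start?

My best bet is that the new pathway is consuming the xylose, assuming those three genes are for xylose utilization. Yeast takes xylose up slowly, so metabolism can lower the level the sensor sees without changing growth. The other candidates are an odd transformant, with altered sensor copy number for example, or the new cassettes reducing sensor expression.

Start with your raw readings, corrected for background and OD. A lower induced signal fits consumption, whereas a higher uninduced signal suggests leakiness, perhaps from too little repressor.

Then run the parent and three or four independent transformants at zero and roughly 0.1 to 40 g/L xylose. Read at about 2, 4, 8 and 24 hours, and save supernatants for a xylose assay. Keep the background carbon source identical, since glucose competes for uptake.

If all the clones need more xylose but approach the parent's maximum, consumption is likely. Use more xylose, read earlier or add a transporter such as Gal2 N376F. If only the original clone is weak, replace it. If all plateau low, test a strain lacking the first pathway enzyme, because uptake may be too slow to saturate the sensor. Recovery there points to metabolism, while continued weakness suggests an expression problem, best tackled by integrating the sensor and using weaker, different promoters for the pathway.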